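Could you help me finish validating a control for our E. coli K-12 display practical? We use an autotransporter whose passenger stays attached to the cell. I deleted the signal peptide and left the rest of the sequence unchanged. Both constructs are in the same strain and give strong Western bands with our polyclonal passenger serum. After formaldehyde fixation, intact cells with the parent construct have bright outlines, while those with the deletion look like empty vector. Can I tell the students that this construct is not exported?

A strong band with dark cells arises when a protein is made but the antibody cannot bind it from outside. Either the protein is inside, or it is on the surface with its epitopes hidden. The second possibility matters when the passenger itself is mutated. Even one substitution can apparently alter the fold enough to abolish polyclonal staining, while the denatured protein still blots normally. Such mutants need protease shaving or tag staining before anyone calls them export-defective.

Your passenger, however, has its wild-type sequence, and the serum stains it in this very strain. What you removed is the signal that sends it across the inner membrane. The ordinary reading is right, and you can finish with routine controls.

1. Grow the parent, deletion and empty-vector cultures together, induce them identically, and harvest them at similar densities.
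2. Split each culture so that the blot and the staining describe the same cells.
3. Blot equal amounts of whole cells. Confirm that the deletion gives a band of about the expected size that is absent from the empty-vector lane. This matters most, because cells that have stopped making the protein would also be dark.
4. Fix the other portions with formaldehyde, wash, block, and apply the serum followed by fluorescent secondary antibody. Leave out detergents and solvents, which could let antibody inside. Include a sample with secondary antibody alone.
5. Find the cells by phase contrast, and photograph all samples at the same fluorescence exposure.
6. Compare the deletion with the empty-vector background, using the parent to confirm that the staining worked.

If the pattern holds, tell the students that the protein is expressed but not exported because it lacks a signal peptide. You do not need a tagged version or a protease experiment for this control.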